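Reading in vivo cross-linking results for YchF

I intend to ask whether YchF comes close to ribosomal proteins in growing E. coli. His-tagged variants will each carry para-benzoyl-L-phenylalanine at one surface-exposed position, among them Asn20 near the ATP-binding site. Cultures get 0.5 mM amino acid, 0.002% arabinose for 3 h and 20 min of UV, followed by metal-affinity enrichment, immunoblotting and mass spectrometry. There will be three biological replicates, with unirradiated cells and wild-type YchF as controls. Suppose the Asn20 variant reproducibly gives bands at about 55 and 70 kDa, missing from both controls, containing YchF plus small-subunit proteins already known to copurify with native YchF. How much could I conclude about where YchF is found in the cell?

The telling detail is that the cross-linked partners already copurify with native YchF. Benzoylphenylalanine is much bulkier than asparagine, and near the ATP-binding site it could conceivably alter binding. Yet a disruptive substitution would most likely weaken or abolish cross-linking. To mislead you, it would have to create a new contact with the very proteins that unmodified YchF associates with anyway, which is unlikely.

The bands also make sense. YchF is about 40 kDa, so adducts at 55 and 70 kDa fit partners of roughly 15 and 30 kDa. Their dependence on both UV and the photoreactive residue, together with the mass spectrometry and replication, supports covalent capture before lysis.

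You can therefore conclude that at least some YchF sits at the small ribosomal subunit inside E. coli, with the surface around residue 20 within a few ångströms of those proteins when the links form. This adds close contact in intact cells to the copurification evidence. It does not measure the fraction bound, or distinguish free 30S subunits from those in 70S ribosomes.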